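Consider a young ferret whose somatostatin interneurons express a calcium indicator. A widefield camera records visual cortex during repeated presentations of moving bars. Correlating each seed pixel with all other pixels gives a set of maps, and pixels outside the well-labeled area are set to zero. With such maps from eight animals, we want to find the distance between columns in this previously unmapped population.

Ordinarily one reports the wavelength λ maximizing the wavelet response, but a maximum exists even without columns.

Write the map as C = M(c + p), with mask M, shared correlation c and spatial pattern p. Convolution with wavelet Wλ is linear, so

Wλ ∗ C = c(Wλ ∗ M) + Wλ ∗ (Mp).

When p is weak, the mask term decides λ. Therefore, fit cM identically for every animal and test real against mask-only wavelengths, paired across animals. Report spacing only if they differ and patches visibly repeat. Otherwise, spacing remains unestablished, although modules may exist.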